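What else has to happen before your assay can say yes? A tadpole in a vision test must do more than see a moving pattern, for it must also swim after it. After a meal it often stays still, probably from satiety, and its eyesight is easily underrated.

Likewise, a virus in cultured mosquito cells is found by small RNA sequencing only if its RNA gets cut into short pieces. Some infected stocks yield essentially none, probably because their silencing machinery isn't processing that virus, and so an excellent library can make them seem clean.

In both cases the thing sought is present, and the response that should announce it is missing. We ask users of our plate imager to bring that possibility to requests like the following.

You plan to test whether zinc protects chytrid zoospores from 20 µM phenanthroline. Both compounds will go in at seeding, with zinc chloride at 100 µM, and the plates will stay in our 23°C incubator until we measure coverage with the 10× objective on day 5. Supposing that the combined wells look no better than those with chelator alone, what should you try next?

Survival is the thing sought here, and growth is the announcing response, as swimming is for sight. Added metal can leave spores alive but unable to develop while exposure lasts, and our area measurement can't distinguish them from dead ones. You could abandon a treatment that works. More zinc is a poor next move, since it can precipitate or inhibit growth itself.

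Keep the same plates and book a second session. After the day 5 scan, replace the liquid in every well, including controls, with 1 mL of medium free of chelator and added metal. Let us rescan to confirm that the spores stayed behind, then return on day 9 for images at the same settings. Subtract chelator-only coverage from combined coverage on each date. A gap that opens only on day 9 indicates preserved ability to recover, though it may be partial and not every species shows it. If both groups stay bare, reduce the chelator or shorten the exposure.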